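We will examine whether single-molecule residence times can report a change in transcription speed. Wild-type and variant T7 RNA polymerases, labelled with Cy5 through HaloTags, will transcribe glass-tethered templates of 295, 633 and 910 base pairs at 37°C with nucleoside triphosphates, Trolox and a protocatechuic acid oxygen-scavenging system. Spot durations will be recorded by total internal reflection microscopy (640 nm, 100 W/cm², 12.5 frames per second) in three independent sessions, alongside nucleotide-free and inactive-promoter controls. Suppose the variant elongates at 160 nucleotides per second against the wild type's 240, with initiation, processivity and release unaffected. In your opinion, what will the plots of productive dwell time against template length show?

Both plots should be approximately straight, with the variant's slope about 1.5 times the wild type's and similar intercepts.

Productive dwell time is the transcribed length divided by speed, plus a fixed time for initiation and release. The slopes should therefore be about 4.2 milliseconds per nucleotide for wild type and 6.3 for the variant. Taking the template lengths as the distances transcribed, elongation contributes 1.2, 2.6 and 3.8 seconds for wild type, against 1.8, 4.0 and 5.7 seconds for the variant. Even the smallest difference, 0.6 seconds, spans nearly eight frames.

Photobleaching could flatten the plots if Cy5 survived only about as long as a transcription event. With Trolox and oxygen scavenging at this intensity, a rough expectation is tens of seconds, so it should truncate a minority of events and leave the peaks of the productive dwell distributions nearly unchanged.

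Fit those peak times against length, using the controls to identify brief nonproductive binding. The reciprocal slopes should recover roughly 240 and 160 nucleotides per second.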